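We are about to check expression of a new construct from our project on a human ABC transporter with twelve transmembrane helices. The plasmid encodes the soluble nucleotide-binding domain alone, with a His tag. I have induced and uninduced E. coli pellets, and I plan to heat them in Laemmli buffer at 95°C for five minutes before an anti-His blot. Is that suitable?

Yes, heat them as planned. Very hydrophobic multipass proteins can vanish from a blot after warming in SDS, even at 37°C, and those warrant a room-temperature aliquot from the outset. Your construct contains only the soluble domain, with none of the membrane helices, so it does not need that precaution. After five minutes at 95°C, spin the tubes briefly and load equal cell equivalents of the induced and uninduced samples. Probe for the His tag and look for an induced band near the predicted mass of the tagged domain.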